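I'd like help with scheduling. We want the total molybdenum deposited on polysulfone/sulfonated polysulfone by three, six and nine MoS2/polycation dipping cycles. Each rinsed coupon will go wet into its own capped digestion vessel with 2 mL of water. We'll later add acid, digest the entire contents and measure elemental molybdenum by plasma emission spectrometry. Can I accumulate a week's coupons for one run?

You might expect trouble from oxidation, but an elemental measurement counts molybdenum in any oxidation state.

Leaving a new coating in water raises another possibility, because loosely bound material can migrate and go missing from the surface that is eventually measured. These multilayers can indeed peel unless partly dried first, at about 60 °C for 10 minutes, and that would spoil a filtration test.

To bias your result, though, molybdenum would have to leave the sample, and your sample is everything in the vessel. Floating film gets digested along with attached film. Store the coupons wet as planned, run them together with your usual blanks and standards, and divide each vessel's total by the coupon's area.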